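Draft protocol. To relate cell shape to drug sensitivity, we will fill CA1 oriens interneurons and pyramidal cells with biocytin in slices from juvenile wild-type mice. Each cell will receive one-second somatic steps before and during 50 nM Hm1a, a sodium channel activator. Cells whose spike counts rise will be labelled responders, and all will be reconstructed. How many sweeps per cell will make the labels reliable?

Comments. The labels rest on a stimulus that takes a shortcut around the normal input path. Repetition reduces noise, but cannot recover an effect that the measurement leaves out. Somatic steps probably sidestep dendritic amplification, and their spike counts can stay constant in cells that have become much easier to fire synaptically. You would reconstruct true responders under the wrong label, however many sweeps you collected.

Change the assay first, and then budget the trials. Near 50% firing, a change in probability has a standard error of about 0.22 with ten independent trials per condition, and 0.10 with fifty. Ten therefore suit only group comparisons.

1. Record near −60 mV, with at most 50 pA of holding current and no synaptic blockers.
2. Set Schaffer collateral shocks at 1 Hz to evoke spikes on about half the trials.
3. Collect fifty trials, apply Hm1a, and collect fifty more at the same intensity.
4. Measure drift in time-matched vehicle recordings. Pyramidal cells cannot serve as negative controls, since their spike probability is expected to rise along with that of the interneurons.
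5. As a reasonable but unvalidated rule, label a cell a responder only if its increase exceeds both two standard errors and the vehicle range.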